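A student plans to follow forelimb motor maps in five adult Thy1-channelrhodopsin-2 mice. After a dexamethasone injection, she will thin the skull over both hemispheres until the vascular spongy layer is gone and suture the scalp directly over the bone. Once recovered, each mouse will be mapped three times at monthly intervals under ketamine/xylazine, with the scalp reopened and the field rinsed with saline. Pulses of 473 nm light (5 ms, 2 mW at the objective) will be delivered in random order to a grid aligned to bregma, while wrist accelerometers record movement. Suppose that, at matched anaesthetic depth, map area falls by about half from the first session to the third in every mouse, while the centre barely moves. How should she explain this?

The thinned skull is left under the scalp with no cement or coverglass. Bone treated this way regrows and scars within weeks, and a saline rinse cannot reverse that. Over two months, the thicker layer will scatter more blue light, so 2 mW at the objective delivers progressively less to the cortex. Marginal sites drop below threshold while the sensitive core still responds, which could readily halve the area around a fixed centre in every mouse.

She should attribute the shrinkage most probably to window deterioration, and should not claim cortical reorganisation. Sealing the skull with clear cement and a coverglass, and tracking vessel clarity and stimulation thresholds, would make sessions comparable.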